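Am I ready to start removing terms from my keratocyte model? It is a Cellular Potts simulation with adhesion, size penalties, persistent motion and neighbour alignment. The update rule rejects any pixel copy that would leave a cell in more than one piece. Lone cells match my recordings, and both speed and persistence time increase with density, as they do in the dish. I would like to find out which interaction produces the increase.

A hasty conclusion would credit alignment without separating it from adhesion, so yes, start removing terms. Rising speed can be spurious when propelled Potts cells are free to fragment and pass through one another. Your update rule already keeps them whole, so that explanation is excluded.

Switch off alignment, adhesion and the other candidate interactions one at a time, keeping the update rule. Repeat the densities with replicates, and see which removal weakens the rise in speed and persistence. That identifies what the model needs, which you can then test in real keratocytes.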